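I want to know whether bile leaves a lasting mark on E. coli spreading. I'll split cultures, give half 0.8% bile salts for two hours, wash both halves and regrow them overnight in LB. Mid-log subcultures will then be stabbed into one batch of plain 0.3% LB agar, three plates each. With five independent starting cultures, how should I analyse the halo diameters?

You're judging a treatment through an indirect readout, which can mislead if the treatment also acts on whatever generates it. In halo assays that is the gel: as little as 0.1% bile salts can soften it, probably making ordinary swimmers look better. For that to happen, though, bile must be in the plates, and yours contain none. A brief response could vanish during regrowth, but you are asking only about one that lasts.

The ordinary paired analysis is right. Read all plates at the same time after inoculation, average each set of three, and subtract untreated from treated within each starting culture. Report the mean of those five differences with its confidence interval.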